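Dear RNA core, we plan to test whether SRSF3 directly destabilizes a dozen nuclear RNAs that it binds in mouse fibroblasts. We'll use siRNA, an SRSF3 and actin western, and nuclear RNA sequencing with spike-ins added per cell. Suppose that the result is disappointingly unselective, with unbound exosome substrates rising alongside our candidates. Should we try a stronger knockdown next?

A broad rise usually prompts doubts about normalization, but your spike-ins address that. I'd focus on your using total depletion to isolate one activity. Other processes may depend on the missing protein, and their failure inflates the effect. In yeast, deleting FLO11 to make colonies smooth changes many more genes than smoothness itself does, possibly through feedback.

Your extra casualty could be nuclear decay generally. A stronger knockdown might worsen it, making indirect responders look like better targets.

In HeLa cells, SRSF3 depletion also lowers the exosome adaptor NEXT, so even bound RNAs may accumulate indirectly. I can only suspect this in fibroblasts, so add its subunits, RBM7, ZCCHC8 and MTR4, to your first western. If they fall, report that alternative explanation. Then mutate one candidate's SRSF3 sites and measure decay in undepleted cells, collecting nuclear and cytoplasmic fractions since export may change too.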